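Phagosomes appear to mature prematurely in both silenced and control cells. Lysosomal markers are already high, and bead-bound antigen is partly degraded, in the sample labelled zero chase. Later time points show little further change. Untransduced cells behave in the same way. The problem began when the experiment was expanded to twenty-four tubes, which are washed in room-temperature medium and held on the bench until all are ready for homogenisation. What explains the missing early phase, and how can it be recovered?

The phagosomes are almost certainly maturing on the bench. Room temperature slows fusion and proteolysis without stopping them, so with twenty-four tubes your zero sample has had a long, unrecorded chase. The same behaviour in untransduced cells argues against any effect of silencing.

- Bind beads to cells on ice for 20 to 30 minutes, then pulse at 37°C for 5 to 10 minutes, using the shortest pulse that gives enough uptake.
- Stop with ten volumes of ice-cold PBS, and do every wash and spin at 4°C. Remove free beads through a cold serum cushion so that uptake cannot continue during the chase.
- Keep the zero sample on ice. Chase the others in prewarmed medium for 15, 30, 60 and 120 minutes, chilling each immediately.
- Homogenise cold with protease inhibitors, in staggered batches of six to eight tubes that each include silenced and control cells.

Before repeating everything, compare two zero samples from untransduced cells, one chilled and processed immediately and one given the usual bench wait. Low LAMP1 and intact antigen in the first will confirm the cause.

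If both still look mature, shorten the pulse and add fresh coated beads to a bead-free homogenate. Marker acquisition or antigen loss on those beads reveals an artefact after lysis, which calls for gentler homogenisation and fresh inhibitors.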